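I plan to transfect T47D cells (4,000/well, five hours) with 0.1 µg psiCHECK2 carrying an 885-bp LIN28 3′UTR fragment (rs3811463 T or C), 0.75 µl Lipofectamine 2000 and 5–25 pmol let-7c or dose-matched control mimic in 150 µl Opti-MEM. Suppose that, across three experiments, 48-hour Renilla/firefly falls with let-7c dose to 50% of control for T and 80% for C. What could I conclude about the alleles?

You could conclude that the C allele weakens let-7c-mediated repression through this LIN28 3′UTR fragment in T47D cells. Repression reaches 50% for T and 20% for C, leaving about 1.6 times as much relative reporter activity with C. Confirm that the difference holds by testing the allele-by-mimic interaction, with the three experiments as your replicates.

The mimic doses are high, at about 33–167 nM, so I would consider toxicity or competition for Argonaute. However, both alleles receive the same doses, each is compared with a dose-matched control mimic, and firefly on the same plasmid corrects for delivery and cell number. Those general effects would not readily produce a dose-dependent difference between constructs that differ by one base.

The natural interpretation is that C makes let-7c targeting less effective, through altered pairing or site accessibility, while leaving some response intact. That predicts higher LIN28 expression from the C allele where let-7 is active, although the size of that effect on the endogenous gene would need its own measurement.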